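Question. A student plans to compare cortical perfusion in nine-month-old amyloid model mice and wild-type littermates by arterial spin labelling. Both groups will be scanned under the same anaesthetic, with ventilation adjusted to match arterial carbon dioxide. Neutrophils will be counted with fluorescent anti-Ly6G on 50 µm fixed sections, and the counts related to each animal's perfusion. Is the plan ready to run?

Model answer. Unequal carbon dioxide could mimic a flow difference, but ventilation takes care of that. The subtler issue is a label that binds cells involved in the function being measured. Anything given to enable a measurement can change a living target, much as urethane anaesthesia, for unknown reasons, slows the electrical rhythm of a degenerating mouse retina.

Injected anti-Ly6G, even at about 0.1 mg/kg, can raise flow in amyloid mice but not wild-types, probably by weakening neutrophil adhesion, and so shrink the deficit. Laboratories' results are mixed, so anyone injecting it should compare flow before and after.

That effect needs antibody in a living circulation. Here it meets only fixed tissue, after the scans are complete. The plan is ready: scan, fix and stain as proposed, and report the perfusion difference without correction.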